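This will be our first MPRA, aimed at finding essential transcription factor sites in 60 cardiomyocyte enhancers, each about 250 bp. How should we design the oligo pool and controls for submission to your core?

I'd scan each enhancer with 10 bp substitutions stepped every 5 bp, using two different replacements per window so accidentally created sites don't mislead you. That gives about 5,900 variants, each fitting a 300 nt oligo with shared primer ends. Keep length constant and GC similar, and screen out new motifs and cloning sites. If cells are limiting, step every 10 bp. If many enhancers are unvalidated, test the wild types first.

Include each wild type at five to ten times normal representation, since every comparison depends on it. Add about 200 shuffled or inactive genomic negatives, 20 positives known to work in your cells, and targeted knockouts of GATA, MEF2, NKX2-5, TBX5 and TEAD motifs, both singly and with all copies mutated to expose redundancy. Before calling your top hits essential, plan a small follow-up deleting each with its surrounding sequence. An enhancer silenced by a substitution sometimes works without the whole region, for example if a neighboring repressor site goes too.

Add random barcodes by PCR, aiming for 50 per variant, and link them by sequencing the whole insert to exclude synthesis errors. Use a minimal promoter and at least three biological replicates. Lentivirus suits iPSC cardiomyocytes, while AAV9 suits mouse hearts. Pilot delivery first, because 50 integrations per barcode means about 15 million per replicate.

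For submission, prepare a FASTA file and a spreadsheet of unique IDs, parent enhancers, genome coordinates, mutated positions and control classes. Confirm the vector and adapters with us before ordering.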